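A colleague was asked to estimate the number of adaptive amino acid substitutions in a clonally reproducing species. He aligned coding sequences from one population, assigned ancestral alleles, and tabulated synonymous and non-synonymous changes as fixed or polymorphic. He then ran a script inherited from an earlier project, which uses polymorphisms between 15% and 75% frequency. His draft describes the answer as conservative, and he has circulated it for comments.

The word "conservative" is not yet justified. In a clonal genome, strong sweeps pull weakly deleterious mutations to high frequency and fixation. The script removes the polymorphisms that reflect this, so harmful fixations can be scored as adaptive. However, competing beneficial mutations also linger at high frequency, and including those lowers the estimate. He needs to establish which process dominates before picking a window.

1. Tabulate pA(i) and pS(i), the numbers of non-synonymous and synonymous derived variants found in i of the n sequences.
2. Group them as low (under 15%), medium (15–75%) or high (over 75% but unfixed).
3. Within each group, find R = ΣpA/(ΣpS + 1). Find WA and WS by averaging i × pA(i) and i × pS(i) over every i in the group, including empty ones.
4. Compute D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).
5. Bootstrap whole sequences. Take percentile intervals for D1 and bias-corrected accelerated intervals for the other two.
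6. Select the window. With sweeps and a clearly positive D1, hitchhiking is likely, so use all unfixed variants from 15% upward. With D1 near zero, D2 negative and D3 positive, clonal interference dominates, so keep 15–75%. With D2 strongly negative and D3 at or below zero, background selection dominates whatever D1 says, and both windows can fall far short. Consider asymptotic McDonald–Kreitman extrapolation there, which handles deleterious but not beneficial polymorphisms.
7. Calculate a = kA − kS × R(window), where kA and kS are non-synonymous and synonymous divergence. An error of 0.05 in R moves the answer by 0.05 × kS.
8. Report both windows with their counts. Confirm that the 15–75% estimate is positive, since D1 shows only susceptibility to hitchhiking. If D1 and D3 are both large, the wider window's advantage is less certain.

These rules rest on simulations of fully linked sequences at constant population size, and they give directions of bias rather than correction factors. Recombination, synonymous selection and demographic change were untested. He should check the population's history, because a bottleneck might resemble clonal interference.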